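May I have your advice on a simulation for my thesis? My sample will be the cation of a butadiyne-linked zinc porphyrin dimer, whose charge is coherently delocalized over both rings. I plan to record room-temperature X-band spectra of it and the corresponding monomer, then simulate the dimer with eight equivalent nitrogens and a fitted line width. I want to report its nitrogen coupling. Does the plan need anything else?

Your plan is sufficient. Extra work is needed when a localized charge hops between weakly coupled porphyrins and you want its rate. Nitrogen-only exchange simulations can then fit poorly, conceivably from overlooked proton modulation or plain static broadening, so one exchanges ENDOR-constrained protons as well. Your cation is coherently delocalized, so it has no hopping rate, nothing is modulated by hopping, and the fitted width absorbs the unresolved protons. Fit the monomer with four nitrogens and the dimer with eight, starting from half the monomer coupling, and report the averaged value.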